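A protein biochemist would naturally assume that E. coli making no O-antigen, a surface sugar chain, offers a blank slate for attaching foreign chains to proteins. But the remaining genes of that broken pathway can obstruct the work, possibly by diverting ingredients.

A pharmacologist might equally trust the standard dengue mouse. It lacks interferon receptors, however, and a drug active in normal cells can fail there, perhaps because it depends on them. Both researchers picked a stock for one reason and received the rest of its biology too.

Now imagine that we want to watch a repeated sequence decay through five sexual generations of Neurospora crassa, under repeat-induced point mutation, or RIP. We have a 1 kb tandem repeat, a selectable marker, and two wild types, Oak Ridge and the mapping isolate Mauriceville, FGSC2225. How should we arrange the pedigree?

Notice that we're relying on the label "wild type", which lets an inherited fault go unexamined. Our carrier strain is the bacterium or the mouse, and our repeat is the thing being judged. Any generation spent in an incapable carrier will make decay look too slow.

And here is something you have to be told. Mauriceville is largely RIP-deficient, probably because its rid gene is defective. It picks up some 5 mutations per cycle, against some 135, and a proficient partner won't rescue it. Your repeat would probably pass through almost untouched. So test each parent separately in a pilot cross, and build the repeat in a proven one. If Mauriceville enters the pedigree, choose carriers with functional rid at every generation, and confirm their activity before counting that generation in the decay rate.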